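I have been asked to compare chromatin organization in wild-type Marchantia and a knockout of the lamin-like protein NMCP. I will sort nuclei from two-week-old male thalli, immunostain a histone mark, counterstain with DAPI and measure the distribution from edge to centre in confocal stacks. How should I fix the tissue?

This involves binding a probe in two differently packed samples, where crosslinking could hide more target in one. That matters for DNA FISH in this very mutant: routine fixation can erase a repeat's signal, probably by hindering denaturation or probe access, and 0.1% formaldehyde recovers it.

That failure, however, concerns hybridization to DNA. My target is a protein, and protein immunostaining can work in Marchantia nuclei at 1%, though I will confirm that my antibody stains both genotypes. I have no reason to import the lighter fixation.

I will fix both genotypes in the usual 1% formaldehyde, using 1.25 mL of 16% stock in 20 mL, for thirty minutes under vacuum. Then I will sort and stain them together and image them with identical settings.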